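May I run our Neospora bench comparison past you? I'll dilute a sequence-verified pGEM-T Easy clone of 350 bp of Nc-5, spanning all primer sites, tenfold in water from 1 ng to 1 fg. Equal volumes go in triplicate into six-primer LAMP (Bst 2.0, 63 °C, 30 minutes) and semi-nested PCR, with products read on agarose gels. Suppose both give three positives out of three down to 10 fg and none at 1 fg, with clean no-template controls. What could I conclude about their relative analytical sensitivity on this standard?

You could conclude that the two assays have comparable analytical sensitivity on this plasmid, with 10 fg the lowest amount that either detected in every replicate.

Let me put that into copies. Vector plus insert is about 3.4 kb, so 10 fg is roughly 2,700 copies and 1 fg roughly 270, assuming those are the amounts per reaction. Both methods get the same template with all their primer sites present, both are read on gels, and the clean controls argue against carryover.

I do wonder about DNA sticking to the tubes when it's diluted in plain water, since a few hundred copies is a modest limit for semi-nested PCR. But both assays draw on the same dilutions, so partial loss would shift their nominal limits together. It would take near-total loss at the last step to conceal a large difference between them.

Tenfold steps in triplicate won't resolve a difference of a few fold, so I'd report the same endpoint, 10 fg, at tenfold resolution, with LAMP reaching it in a single 30-minute reaction.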